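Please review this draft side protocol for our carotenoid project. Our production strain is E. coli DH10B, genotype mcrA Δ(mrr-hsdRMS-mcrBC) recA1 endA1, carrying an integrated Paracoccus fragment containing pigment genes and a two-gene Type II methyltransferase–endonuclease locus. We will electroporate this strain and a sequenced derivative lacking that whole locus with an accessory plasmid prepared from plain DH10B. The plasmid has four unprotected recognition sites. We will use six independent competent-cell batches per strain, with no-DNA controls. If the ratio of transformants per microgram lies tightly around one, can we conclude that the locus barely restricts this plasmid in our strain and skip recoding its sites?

A colony records a cell that took up the plasmid, kept it intact and grew under selection. I need to ask whether the two strains could give equal counts even though the locus restricts strongly.

Prior methylation would do that, but the plasmid comes from plain DH10B, which lacks the Paracoccus methyltransferase, and its four sites are stated to be unprotected. Electroporation delivers double-stranded DNA, so the endonuclease gets its normal substrate. The host's own restriction systems could obscure a comparison, but the listed mutations remove EcoKI and the methylation-dependent systems in both strains. Deleting the whole locus also avoids leaving an endonuclease without its protective methyltransferase, and sequencing confirms the comparator.

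Could better competence in the production strain cancel a restriction penalty? The strains are otherwise matched, and a large advantage that almost exactly offsets restriction across six independent batches would be a remarkable coincidence. Resistant background colonies would show on the no-DNA plates. A great excess of DNA could compress a difference, but an ordinary efficiency measurement uses small, subsaturating amounts and countable plates, so that calls for no extra experiment.

The locus might simply be poorly expressed in E. coli, or its methyltransferase might protect incoming DNA before the endonuclease cuts. Either would give a ratio near one, and I couldn't say from these counts whether the enzyme is active in Paracoccus. But the proposed conclusion concerns this plasmid in this production strain, and both explanations are ways for that conclusion to be true. The assay also measures the very step that recoding would be meant to improve. Once established, the plasmid should be protected by the same methylation as the chromosome.

If the ratio lies tightly around one, I see little risk that meaningful restriction is being hidden. I would run the protocol as drafted and, on that result, conclude that the locus barely restricts this plasmid on electroporation and skip the recoding.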